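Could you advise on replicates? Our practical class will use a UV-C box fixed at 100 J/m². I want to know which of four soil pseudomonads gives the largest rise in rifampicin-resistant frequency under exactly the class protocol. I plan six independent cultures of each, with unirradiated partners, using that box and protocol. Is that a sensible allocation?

Chance jackpots of mutants are the usual concern, but six independent cultures let you use medians, which resist them.

A lone strong treatment can also overshoot a peak, much as excess berberine weakens its own Raman signal on silver particles. Pseudomonads that look unresponsive at 100 J/m² can be highly mutable at 5, probably because fewer mutants die. That misleads anyone who reads a negative as absence of the error-prone polymerase Pol V.

Your question, though, concerns performance at the class exposure. A strain suppressed in your test will be suppressed for your students too, so the effect belongs in your answer. Keep all six replicates at 100 J/m², divide irradiated by unirradiated median frequency, and take the best performer.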